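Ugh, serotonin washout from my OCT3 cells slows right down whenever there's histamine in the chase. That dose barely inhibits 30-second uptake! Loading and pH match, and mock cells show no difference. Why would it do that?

Most likely, histamine enters through OCT3, builds up inside, and competes with serotonin for the way out. Membrane potential can concentrate it well above the bath level, and a 30-second uptake mostly misses that buildup.

I'd check these in order:

1. For competition from inside, coload histamine for 10 to 20 minutes, rinse, and chase without it, normalizing to starting serotonin. Slower initial release supports this, especially if your usual histamine chase shows a lag. A lower dose or earlier sampling should reduce the effect.
2. Histamine could instead slow the transporter's return to face inward, although that is less likely for such a good substrate. This would act immediately and need external histamine, so use plain buffer if you just want washout rates.
3. Accumulated histamine could distort an LC-MS or fluorescence readout, sparing mock cells because they take up little. Spike it into finished control lysate, and improve the separation if apparent serotonin rises.

Sample cells and medium at 0, 0.5, 1, 2, 5 and 10 minutes, with a 10 µM decynium-22 arm to define OCT3-independent leak. If the result is ambiguous, measure cellular histamine and repeat with MPP+. An effect confined to serotonin would make me check metabolism with 10 µM pargyline, since tritium counts include metabolites.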